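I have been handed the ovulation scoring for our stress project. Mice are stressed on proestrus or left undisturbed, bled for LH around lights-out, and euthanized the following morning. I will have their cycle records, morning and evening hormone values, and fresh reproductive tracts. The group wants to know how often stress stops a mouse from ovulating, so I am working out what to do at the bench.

My answer depends mostly on what I accept as a negative. Oocytes only pass through the ampulla, so a mouse that ovulated early could have an empty one, along with flat evening LH. If I stopped there, I would wrongly count her as blocked.

I will collect about 16 to 17 hours after the expected LH peak, taking each oviduct intact with its ovary and a little uterus. Same-day controls must show cumulus-enclosed oocytes in swollen ampullae, or I cannot trust my schedule.

Working in buffered saline under the dissecting microscope, I will puncture each swollen ampulla and count. Whenever one is unswollen or yields nothing, I will tease apart the entire oviduct with fine needles. My sheet therefore needs columns for number, position and tissue damage.

Oocytes in the ampulla will mean approximately normal timing, and oocytes beyond it will suggest early ovulation. Only after searching both tubes completely will I write "no ovulation detected by collection," which still allows for a later one.

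I will call surges separately, using the mean plus three standard deviations of proestrous morning LH in our assay, and tabulate those calls against ovulation class. Some may disagree, since a mouse with no detected surge can have ampullary oocytes and one barely over threshold can have none. Estrous smears will not help, because estradiol produces them without ovulation.

For any animal whose ampullae alone were opened and found empty after flat LH, I can conclude only that normally timed ovulation was disrupted. Saved ovaries could still reveal fresh corpora lutea.

Evidence on early ovulation is thin and its mechanism unknown, so I must measure its frequency here and confirm it with earlier collections. Position cannot prove an early surge. To look for one, I would sample from stress onset, initially every 15 minutes given LH's roughly 20-minute half-life, alongside equally bled controls. A GnRH antagonist could test gonadotropin dependence, provided the accompanying stressed mice given vehicle ovulate early.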